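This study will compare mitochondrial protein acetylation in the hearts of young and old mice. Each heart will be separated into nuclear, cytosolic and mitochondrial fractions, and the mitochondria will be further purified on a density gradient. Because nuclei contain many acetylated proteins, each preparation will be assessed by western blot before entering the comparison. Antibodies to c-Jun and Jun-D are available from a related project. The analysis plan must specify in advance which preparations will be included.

Marker selection. Nuclear contamination will be judged by histone H3, and the mitochondrial fraction will be identified by VDAC1. Neither c-Jun nor Jun-D will contribute to inclusion decisions. In some cultured human cells, both factors reside in mitochondria and appear in crude mitochondrial fractions that have no detectable H3, so treating them as purely nuclear leads to rejection of good preparations. That does not settle their behavior in gradient-purified mouse heart mitochondria, and we will assume neither that they are present nor that they are reliable nuclear markers. H3 is chosen because chromatin contains it in abundance and mitochondrial DNA is not organized on histones.

Measurement. The three fractions from each heart will be loaded at equal protein, not exceeding 21 µg per lane. Proteins will be separated by 10% SDS-PAGE, with the dye front retained, and transferred to PVDF. Initial antibody dilutions will be 1:5,000 for H3 and 1:1,000 for VDAC1.

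Blot validity. A blot will be scored only when its nuclear lane has a strong H3 band. Otherwise it will be repeated, because failed detection would make a contaminated sample look clean.

Handling of carryover. A mitochondrial fraction with clear H3 will be respun as a first attempt at recovery and then retested. It will be excluded if H3 persists. Recurring carryover will prompt a trial of gentler homogenization, applied equally to both age groups.

Reporting. Passing fractions will be described as having no detectable chromatin carryover, since H3 does not measure escaped soluble nuclear proteins. Any Jun band seen in related work will neither disqualify a sample nor be reported as mitochondrial residence without an independent method, such as immunogold electron microscopy.

Inclusion rule. Every mitochondrial fraction that is positive for VDAC1 and negative for H3 on a valid blot will enter the comparison of young and old hearts.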